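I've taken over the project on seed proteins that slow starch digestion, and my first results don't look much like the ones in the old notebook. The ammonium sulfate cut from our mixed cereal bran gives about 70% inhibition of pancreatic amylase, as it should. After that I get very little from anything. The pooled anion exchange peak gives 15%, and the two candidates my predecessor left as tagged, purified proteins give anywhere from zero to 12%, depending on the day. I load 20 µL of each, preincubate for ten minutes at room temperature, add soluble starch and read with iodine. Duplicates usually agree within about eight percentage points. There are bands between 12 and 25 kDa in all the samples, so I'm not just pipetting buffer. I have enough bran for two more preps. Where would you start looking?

I'd start by finding where the activity goes at the column, before using more bran. My first bet is dilution, because 20 µL of pooled peak may hold far less inhibitor than 20 µL of the cut. Bands at 12 to 25 kDa could be many bran proteins, and with your scatter, zero to 12% is indistinguishable from nothing.

Dialyze the cut and any saved flow-through, wash and fractions into assay buffer, concentrate the dilute ones, and run dilution series. Calculate total inhibitory units in each, allowing for volume. If the pool holds most of them, it was just dilute. If not, look in the flow-through and a 1 M salt strip, since cereal inhibitors vary widely in charge. If nothing is active alone, recombine fractions, as some need partner subunits. If the cut itself loses activity on dialysis, suspect salt, phytate or phenolics.

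Tighten the assay too. Preincubate for 30 minutes, let the uninhibited control digest only about half the starch, and include acarbose and enzyme-free sample blanks. DTT and mercaptoethanol bleach iodine and can hide inhibition.

Set the tagged candidates aside for now, as they may be misfolded or never have inhibited pancreatic amylase. Recombinant wheat amylase/trypsin inhibitors can lack both activities, so look up their identity and host. If one is CM3 from human cells, try it later against α-glucosidase, which it may inhibit instead.

Check the notebook for enzyme species, column pH and amounts, then pilot a tenth of one prep, keep every fraction, and identify the bands that track activity by MS.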